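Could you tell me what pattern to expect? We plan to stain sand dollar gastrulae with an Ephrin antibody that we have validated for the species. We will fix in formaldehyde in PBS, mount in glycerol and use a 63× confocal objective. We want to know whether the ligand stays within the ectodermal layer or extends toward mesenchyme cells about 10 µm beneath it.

Your whole picture of the ligand's position will come through one preservation method. Such treatments can remove some features while sparing others, and the survivors make the specimen look sound. Muscle embedded in Technovit resin, for instance, still gives X-ray peaks from its filaments, yet can lose its collagen peaks for reasons nobody knows.

In your embryos, the survivors would be cell bodies, and the casualties any fine extensions below them. In sea urchins, most Ephrin signal sits on cytonemes, basal threads up to 15 µm long. Ordinary formaldehyde and methanol lose them while leaving convincing ectodermal staining. I therefore suspect that you will see a tidy layer with nothing beneath it, even if the ligand reaches the mesenchyme in life.

Cytoskeleton-stabilizing PEM fixative preserves the urchin threads, but needs testing in sand dollars. Start with fresh 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. Drain the seawater and fix in at least 20 volumes for 20 minutes. Compare this with your PBS fixative using phalloidin, and if long basal threads appear only in PEM, use it for the Ephrin staining.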